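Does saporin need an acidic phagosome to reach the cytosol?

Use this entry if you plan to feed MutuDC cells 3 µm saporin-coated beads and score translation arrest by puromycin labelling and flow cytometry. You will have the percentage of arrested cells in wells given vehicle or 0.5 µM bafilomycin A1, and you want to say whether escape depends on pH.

The customary test treats continued escape under bafilomycin as proof of pH independence, but the drug can leave some acidification. In MutuDCs at 0.5 µM, the acid-sensing dye pHrodo still brightens slightly and saporin escapes, whereas ammonium chloride eliminates measured escape. Whether mild acidity is the trigger is unresolved.

Add ammonium chloride wells, starting with the lowest dose that flattens the pHrodo signal. Findings vary between laboratories, so measure phagosome pH under each treatment against ionophore-clamped neutral and pH 6.5 standards. Call acidification dispensable, within your assay's sensitivity, only if escape continues at verified neutrality.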